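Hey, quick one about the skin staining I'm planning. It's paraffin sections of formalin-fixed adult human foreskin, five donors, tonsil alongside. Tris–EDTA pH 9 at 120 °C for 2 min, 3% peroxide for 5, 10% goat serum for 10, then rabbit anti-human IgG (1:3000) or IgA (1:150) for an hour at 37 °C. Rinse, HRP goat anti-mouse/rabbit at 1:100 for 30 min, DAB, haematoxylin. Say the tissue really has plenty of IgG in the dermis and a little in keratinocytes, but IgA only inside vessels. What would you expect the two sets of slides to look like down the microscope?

Both primaries are rabbit and share the same detection, so differences between the sets should come from what they bind. Could the secondary itself stick to epidermis or recognise human immunoglobulin? To change the picture, it would have to rival the specific signal. After fixation and a goat serum block, such binding is usually faint, and it would be the same on both sets. It couldn't brown the keratinocytes and dermis on the IgG slides while sparing them on the IgA slides, especially with the IgA primary twenty times less dilute. Your comparison already covers it.

On the IgG slides, expect strong, diffuse brown through the dermis, between collagen bundles and in vessels, with weaker, probably patchy cytoplasmic staining in keratinocytes. Tonsil should show dark plasma cells with either antibody. On the IgA skin slides, expect brown only in vessel lumens that retain plasma, with the epidermis and remaining dermis showing essentially just the blue counterstain.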